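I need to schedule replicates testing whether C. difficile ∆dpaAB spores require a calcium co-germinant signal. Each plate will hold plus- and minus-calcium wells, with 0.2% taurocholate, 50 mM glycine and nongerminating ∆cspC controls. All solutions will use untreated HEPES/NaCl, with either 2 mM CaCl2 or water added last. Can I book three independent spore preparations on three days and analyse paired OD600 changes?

Settling could mimic a small response, but the ∆cspC wells account for that. The larger issue with any subtraction experiment is whether it subtracts two functions at once, since replicates would faithfully repeat the exaggeration. Calcium invites this because germination appears to need low-micromolar amounts, probably as a cofactor, in addition to any signal. Chelating it removes both and makes the signal seem obligatory.

For that to happen, something must strip the background calcium. My minus wells simply receive water in untreated buffer, which is the condition that withholds the signal while leaving the trace supply intact.

I will book the three days as proposed, subtract the ∆cspC drift, and pair the conditions within each preparation. I expect a fall of about 10–15% in an hour with no added calcium, and can take germination there to mean that the co-germinant signal is dispensable.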